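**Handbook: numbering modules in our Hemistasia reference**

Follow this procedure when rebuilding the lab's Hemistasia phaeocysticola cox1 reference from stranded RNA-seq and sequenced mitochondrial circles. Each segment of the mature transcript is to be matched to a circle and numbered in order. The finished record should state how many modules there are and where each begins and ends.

1. Before numbering an unmatched segment, retrieve both neighbours' genomic flanks in transcript orientation. Some such segments fit there, probably as edited module ends.
2. Align onward, accepting genomic A opposite G and genomic C opposite T, because ordinary scoring penalises these edits.
3. Allow up to about 50 extra Ts, because the upstream module can gain uridines.
4. Process many shuffled flanks identically, because short segments fit by accident.
5. Merge only when the real flank clearly wins. Otherwise, leave the segment unnumbered and search all contigs and DNA reads with these settings.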